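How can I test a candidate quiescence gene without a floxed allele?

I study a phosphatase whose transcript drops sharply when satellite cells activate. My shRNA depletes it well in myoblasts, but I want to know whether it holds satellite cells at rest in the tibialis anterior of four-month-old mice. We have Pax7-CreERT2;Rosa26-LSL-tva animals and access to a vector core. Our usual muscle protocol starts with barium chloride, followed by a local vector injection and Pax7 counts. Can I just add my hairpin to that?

Drop the barium chloride and deliver RCAS repeatedly through the tail vein. Damage switches on activation signaling in a large share of satellite cells within half an hour, so your usual protocol would test regeneration. People add the injury because RCAS prefers cycling cells, but concentrated virus given over several days can reach enough TVA-expressing cells in untouched muscle for this assay.

1. Ask the core for concentrated RCASBP(A) with CMV-mCherry and your U6-shRNA, plus a matching scrambled stock.
2. Treat the mice with tamoxifen to turn on TVA.
3. Three days later, begin three consecutive daily tail-vein injections. Keep needles out of the muscle.
4. Take a few animals at 72 hours. Their fibers should have no mCherry, which supports reading later fiber signal as fusion.
5. Take the rest three weeks after the final injection and fix the tissue straight away. Image mCherry and laminin alongside Pax7 or MyoD.
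6. For each mouse, score the percentages of red single cells positive for each marker. Also divide red fibers by red single cells over entire cross-sections. This activation index catches cells that already fused and helps offset variable infection.

With the scrambled hairpin, expect more than 95% Pax7+, less than 5% MyoD+, and occasional red fibers. Abundant MyoD there suggests accidental damage or activation. If your phosphatase maintains quiescence, knockdown should raise MyoD and the index. Total Pax7 counts could miss that entirely.

Support for this approach is limited, and it has not worked equally well in every lab. There is no established titer, so first measure what fraction of Pax7+ cells you label and choose your dose and section count accordingly. Inject some mice lacking TVA to assess background. Give EdU during dosing too, since a cell resting at harvest might have been dividing when infected.

Your conclusion will cover only the labeled cells. A claim about the whole pool needs a conditional knockout.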